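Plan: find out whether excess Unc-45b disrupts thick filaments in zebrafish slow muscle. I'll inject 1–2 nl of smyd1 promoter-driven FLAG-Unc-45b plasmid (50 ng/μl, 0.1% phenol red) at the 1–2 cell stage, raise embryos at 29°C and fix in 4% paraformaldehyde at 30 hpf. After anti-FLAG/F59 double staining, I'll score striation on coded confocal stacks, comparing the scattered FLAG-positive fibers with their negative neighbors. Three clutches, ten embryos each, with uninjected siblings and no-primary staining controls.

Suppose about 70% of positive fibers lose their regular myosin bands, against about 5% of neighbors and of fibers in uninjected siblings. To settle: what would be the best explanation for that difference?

I first ask what a positive fiber has experienced that its neighbor has not. Both shared the injection, phenol red, temperature and fixative, and the neighbors look as good as uninjected fibers. Those steps therefore cannot plausibly explain 70% against 5%. What differs is the plasmid load, the tagged protein and the antibody bound to it.

Could the DNA or expression burden do it? I am injecting 50–100 pg, a usual though substantial dose, and mosaic inheritance concentrates it in some cells. Extra promoter copies might compete for muscle transcription factors. However, muscle fibers routinely express plasmid reporters while building normal sarcomeres, and FLAG is a small, generally well-tolerated tag. I would expect an occasional sick fiber, far short of an extra 65 percentage points.

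Could the staining hide intact bands? F59 is a mouse IgG1, as is the common M2 anti-FLAG. With that pairing and a shared secondary, diffuse FLAG signal could fill the gaps between myosin bands only in positive fibers, and no-primary controls would miss it. This could be large, but it requires an incompatible pairing that nothing in the plan implies. Rabbit anti-FLAG with cross-adsorbed secondaries and sequential imaging avoids it, and omitting only F59 would confirm a clean myosin channel.

The biology also fits. Unc-45b binds myosin heads and works with Hsp90 to fold them, and assembly is sensitive to its dose. An excess could hold myosin in chaperone complexes or promote its turnover just as slow fibers are building thick filaments. Variable plasmid dose would explain why some positive fibers escape.

With ordinary, compatible double staining, my best explanation is that excess Unc-45b disrupts thick filament organization cell-autonomously. A smyd1-driven FLAG-GFP control would strengthen that conclusion, and I would expect its fibers to remain striated.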